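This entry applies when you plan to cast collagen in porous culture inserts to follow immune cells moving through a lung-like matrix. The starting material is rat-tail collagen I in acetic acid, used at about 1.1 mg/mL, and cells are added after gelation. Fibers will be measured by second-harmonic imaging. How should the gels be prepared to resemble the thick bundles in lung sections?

1. Dissolve 8 kDa polyethylene glycol (PEG) in PBS at about 400 mg/mL. Crowding with it can build long, thick bundles, whereas plain collagen forms a fine mesh. Larger PEG at equal volume occupancy makes smaller fibers.
2. Bring collagen to 2.25 mg/mL with 2× MEM, adjust to pH 7.5 and add an equal volume of PEG stock. This targets 100% fractional volume occupancy.
3. Hold the inserts at 37 °C for an hour. Chilling may not yield the same structures, though this is poorly established.
4. Wash twice with PBS to remove free PEG.
5. Image triplicate cell-free inserts at 0%, 50% and 100% occupancy before any migration work. The dose rests on an assumed PEG radius, and fiber sizes may shift between collagen preparations.
6. Check stiffness and viability. Bundled gels can be roughly fivefold stiffer, which may also affect migration.
7. Use the condition whose bundles are evenly spread and nearest to lung. If you get clumps, adjust the PEG concentration before adding cells.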